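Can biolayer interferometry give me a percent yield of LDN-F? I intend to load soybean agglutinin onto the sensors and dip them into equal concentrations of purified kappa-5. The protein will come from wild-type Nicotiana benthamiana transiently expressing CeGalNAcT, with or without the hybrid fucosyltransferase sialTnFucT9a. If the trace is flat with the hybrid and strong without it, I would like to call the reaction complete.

A flat trace won't establish that. On a sensor, just as on a plate, this lectin detects only exposed GalNAc. It ignores LDN-F, where fucose masks the GalNAc, and it also ignores fucosylated terminal GlcNAc, where there is none. Your hybrid makes plenty of the latter and limited LDN-F, so your percentage would be too high.

Replace it with Schistosoma mansoni FucTD or FucTE. With your carrier and host, either puts LDN-F on most glycans without detectable fucosylated terminal GlcNAc.

Then identify the products once. Release the glycans, tag them with anthranilic acid and run negative-ion MALDI-TOF with and without a combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest. Treat your sample lacking added fucosyltransferase the same way. On a core bearing xylose and fucose, LDN-F sits at m/z 1860, and the side product is a digestion-resistant peak at 1657.

If 1657 is substantial, call the material a mixture. If it is absent and LDN-F dominates, keep that construct and use your sensors, with an anti-LDN-F blot, for routine screening.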